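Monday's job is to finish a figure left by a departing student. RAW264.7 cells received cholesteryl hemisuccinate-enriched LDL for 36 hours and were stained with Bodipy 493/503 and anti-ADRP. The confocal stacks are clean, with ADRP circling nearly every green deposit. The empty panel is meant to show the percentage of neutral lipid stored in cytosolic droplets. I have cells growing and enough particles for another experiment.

These stacks cannot fill that panel. After this treatment, ADRP can surround lipid that other evidence locates in endolysosomes, sometimes more completely than it surrounds real droplets. Counting circles could misassign most of the signal. Whether that ADRP sits on the endolysosome or on unresolved neighbors is unknown, so I need to look for a lysosomal membrane on the very same deposits.

1. I will repeat the 36-hour loading beside acetylated LDL, for true droplets, and native LDL, for a baseline. Serum stays in, because native LDL otherwise loads these cells heavily. I will track viability because the hemiester is toxic.
2. I will stain Bodipy, ADRP and LAMP-2 on the same coverslip.
3. I will draw profiles through deposits in single confocal slices, choosing a ring threshold that keeps the acetylated LDL droplets negative. This is the deciding step. LAMP-2 peaks flanking the Bodipy core make it an endolysosome regardless of ADRP.
4. I will call a deposit a droplet only when it has ADRP and lacks that ring. Per cell, each class's percentage is 100 times its summed volume divided by total Bodipy volume. Double-positive and unresolved deposits get their own bars.

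Then I want independent support. Electron microscopy should show a bilayer around dense contents for endolysosomes and a monolayer for droplets. By mass spectrometry, trapped cholesteryl esters should stay rich in linoleate, like my input LDL, whereas processed esters shift toward oleate. A 96-hour chase without particles should substantially deplete droplets and spare trapped lipid. Large size is merely a hint.

Those checks matter because the evidence involves one cell line, high doses and separate marker stains, and other labs have had mixed results. My cells may differ. Meanwhile, the old images get the caption "ADRP-decorated neutral lipid structures", with the compartment unassigned but probably endolysosomal.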